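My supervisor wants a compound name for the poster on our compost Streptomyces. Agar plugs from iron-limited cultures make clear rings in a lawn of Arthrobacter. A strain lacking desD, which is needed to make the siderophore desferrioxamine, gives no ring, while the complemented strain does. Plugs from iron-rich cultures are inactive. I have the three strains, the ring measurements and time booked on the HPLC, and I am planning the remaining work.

What do I actually know? The ring needs desD and scarce iron. Desferrioxamine could be causing it, but so could a second metabolite whose production depends on that pathway. Complementation would restore either one, and iron would shut off either one.

The test that matters most is whether the purified siderophore makes a comparable ring at the concentration found in my plugs. For pyoverdine, the recipe is C18 capture from filtered supernatant, a water wash, elution in 70% acetonitrile and solvent removal. I can start there, but must verify recovery of my different molecule and check its purity by HPLC. I will run a dose series around the natural level with the same Arthrobacter and agar, plus iron-saturated and solvent controls. Slight inhibition will not account for a strong ring.

Almost as useful is finding out whether production and activity ever part company. I will quantify both in several iron-poor media and check any further inactive mutants for siderophore. An inactive culture full of desferrioxamine would argue against its acting alone. To keep the indicator's sensitivity constant, I will compare extracts on a single agar.

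After that I follow the activity. Cells and supernatant from an active culture get extracted with ethyl acetate, and I keep the aqueous phase and track where the siderophore goes. I will run reversed-phase HPLC to 100% acetonitrile, hold for late compounds, and test every fraction beside its counterpart from the desD mutant.

I should also knock out other plausible biosynthetic clusters. If the ring shrinks without vanishing, more than one product may contribute.

The poster can name desferrioxamine once realistic doses reproduce the ring and activity follows it through purification. Inactivation by iron loading would then point to sequestration. The grounds for caution come from limited work in Pseudomonas, and I cannot say how often the problem arises. Until my own tests are done, I will report the gene and iron requirements and leave the compound unnamed.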